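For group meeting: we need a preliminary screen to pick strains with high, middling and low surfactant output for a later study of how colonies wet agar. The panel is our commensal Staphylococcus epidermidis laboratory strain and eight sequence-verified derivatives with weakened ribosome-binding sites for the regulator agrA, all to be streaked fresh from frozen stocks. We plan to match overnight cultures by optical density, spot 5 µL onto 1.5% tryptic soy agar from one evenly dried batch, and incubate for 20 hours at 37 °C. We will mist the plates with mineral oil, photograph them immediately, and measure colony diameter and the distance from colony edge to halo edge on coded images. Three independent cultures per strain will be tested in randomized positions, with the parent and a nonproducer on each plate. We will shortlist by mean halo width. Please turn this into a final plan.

We need only three broad classes, so the question is whether anything would squeeze the halos together or scramble their order. AgrA drives the phenol-soluble modulins, our likely surfactants, and also its own expression. Given enough time in a dense colony, a mildly weakened strain could catch up with the parent, while a severely weakened one might never switch on. Reading much earlier would mostly rank the onset of signalling, though, and reading much later would add starvation and drying. Twenty hours seems a sensible measure of accumulated output, and eight derivatives give us a fair, though uncertain, chance of finding intermediates.

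Could a narrow halo just mean poor growth? We are matching inocula on rich medium, measuring from the colony edge and recording diameter, so a substantial defect should be visible. Neighbours might compete for nutrients or surface, but ten spots can sit roughly two centimetres apart on a standard plate, and randomization keeps any strain from being consistently crowded. Wetter agar or heavier misting could shift the halo edge, but we have one evenly dried batch, immediate photographs and both controls on every plate. Spontaneous agr mutants are also unlikely to mislead us across three independent cultures from fresh streaks.

We will go ahead as proposed. We will streak fresh, grow three independent overnight cultures per strain, match optical densities and spot 5 µL in randomized positions on the 1.5% tryptic soy agar, with the parent and nonproducer on each plate. After 20 hours at 37 °C, we will mist, photograph immediately, and measure colony diameter and halo width on coded images. Mean halo width will give us our high, middling and low candidates for the wetting study.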